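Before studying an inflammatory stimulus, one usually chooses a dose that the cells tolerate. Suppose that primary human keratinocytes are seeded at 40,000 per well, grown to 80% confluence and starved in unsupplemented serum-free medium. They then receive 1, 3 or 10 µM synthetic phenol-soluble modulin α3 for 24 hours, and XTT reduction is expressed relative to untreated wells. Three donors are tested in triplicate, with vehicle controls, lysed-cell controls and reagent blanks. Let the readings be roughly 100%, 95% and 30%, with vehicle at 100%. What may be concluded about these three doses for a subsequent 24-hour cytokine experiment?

Tetrazolium assays were developed largely on proliferating cell lines, and they assume that reducing activity tracks the number of living cells. Starved primary keratinocytes have lower metabolic activity, but the comparison wells are equally starved. Stimulated metabolism could mask some death, although concealing a large loss at 3 µM would require a closely matching increase in the survivors. Readings near 100% at both lower doses, followed by a collapse, fit the steep threshold of a membrane-lytic peptide much better.

That threshold depends on the free peptide available per cell, so serum or a different density could shift it. This matters only if the cytokine experiment changes those conditions. A few percent of lysed cells could also release stored IL-1α without appreciably lowering XTT. This would bear on the mechanism of any cytokine response, and LDH measured in the same supernatants would help to assess it, but it would not make the dose broadly toxic.

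Both 1 and 3 µM can therefore be regarded as tolerated for 24 hours, with 3 µM the highest tolerated dose tested. The 70% loss of signal at 10 µM indicates substantial toxicity. The cytokine experiment should use 1 and 3 µM with the same medium, volume, density and starvation.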